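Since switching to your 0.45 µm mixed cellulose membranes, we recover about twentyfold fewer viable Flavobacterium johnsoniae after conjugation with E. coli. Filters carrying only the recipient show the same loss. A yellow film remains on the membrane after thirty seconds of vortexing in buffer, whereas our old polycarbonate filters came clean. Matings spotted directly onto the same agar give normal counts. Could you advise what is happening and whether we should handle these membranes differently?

The cells are most likely alive but still on the membrane. The yellow film is your Flavobacterium, and the recipient-only and direct agar controls show that neither the donor nor the medium is responsible. Mixed cellulose ester has a rough, spongy structure that holds cells much more firmly than smooth polycarbonate, and F. johnsoniae adheres readily and can glide into the surface pores.

Place the membrane in a dish with 1 to 2 mL of growth medium and gently scrape the film off with a cell scraper or loop. Transfer both liquid and membrane to a tube, vortex for one to two minutes, and pipette to break up clumps. Rinse once more and pool the washes. A few sterile 3 mm glass beads can help.

To confirm, compare vortexing alone with scraping on duplicate recipient-only filters, then lay the washed membranes face up on fresh agar. Restored counts after scraping establish retention as the cause. If the film comes off but counts stay low, and the membrane shows little regrowth, a wetting agent in the membrane may be inhibiting the cells, so try rinsing the filters in sterile water before use.

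If recovery remains incomplete, return to 0.2 µm polycarbonate or mate directly on agar. Either is the better choice when you need quantitative transfer frequencies or a representative library.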